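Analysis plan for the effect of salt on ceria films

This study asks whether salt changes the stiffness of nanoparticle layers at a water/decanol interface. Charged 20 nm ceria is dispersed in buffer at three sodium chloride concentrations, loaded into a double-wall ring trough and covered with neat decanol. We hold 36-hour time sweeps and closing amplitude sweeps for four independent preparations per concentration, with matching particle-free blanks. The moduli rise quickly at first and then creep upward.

Most analysts would first compare the moduli at a common interface age, and that is appropriate here. Such a comparison misleads when dense particles are suspended above the interface in an oil that absorbs water, because they may aggregate and collect as a sediment that registers as stiffness. Our ceria is in the lower liquid. Anything that aggregates will sink away from the ring, so we need no settling series in wet oil and will retain the full time range.

We will exclude points below the instrument's torque limit or indistinguishable from the blanks, then correct for drag from both liquids. The amplitude sweeps will be used to confirm that the measuring strain was within the linear range.

The primary outcome will be the mean storage modulus over the final hour. We will compare its logarithm across salt concentrations by one-way analysis of variance, treating each preparation as one replicate, and report ratios with 95% confidence intervals. The late slope will be reported as film aging, and every modulus will carry its measurement age.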